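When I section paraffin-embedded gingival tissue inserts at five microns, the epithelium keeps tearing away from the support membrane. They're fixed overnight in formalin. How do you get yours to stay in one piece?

The likeliest cause is the blade dragging the membrane away from the softer tissue. Chill the block on wet ice, use a fresh blade and cut slowly, with the membrane nearly perpendicular to the blade edge. Float briefly at 38 to 40°C, since overspreading separates the layers, and dry overnight on charged slides.

If the gap is already visible in the block face, suspect handling or processing. Fix the insert intact, cut out the membrane with a fresh scalpel, and process it in biopsy paper on a short schedule, as prolonged alcohol and xylene cause shrinkage. Bisect it just before embedding, cut edge down.

If it still splits, try seven microns, and encase the next batch in 2% agarose before processing.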